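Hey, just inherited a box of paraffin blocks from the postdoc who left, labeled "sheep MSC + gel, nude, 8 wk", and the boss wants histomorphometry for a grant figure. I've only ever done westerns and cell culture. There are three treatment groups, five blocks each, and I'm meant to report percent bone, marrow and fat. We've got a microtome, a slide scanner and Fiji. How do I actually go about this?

Measure tissue areas on H&E sections, with a perilipin immunostain for fat, ideally with a histology core teaching you.

- Check which gel was used and whether the samples were decalcified, and try one block first.
- Chill the blocks and cut 5 micron sections at three levels, at least 100 microns apart, keeping spares.
- Holes in leftover gel can mimic fat, so stain adjacent sections for perilipin, alongside sheep fat. Oil Red O won't work because paraffin processing removes lipid.
- Stain together, scan at 20x and blind the filenames.
- In Fiji, check the scale, outline the implant excluding skin and capsule, and overlay a grid giving about 300 points per section.
- Using Cell Counter, score bone (dense pink, with osteocytes), marrow (blood-forming cells with sinusoids and megakaryocytes), fat (perilipin-rimmed spaces), gel or other. Gel can also mimic bone, and inflammation marrow, so have someone experienced check. Without perilipin, report "unidentified clear spaces" instead of fat.

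Divide each category by total implant points, and plot one value per implant, averaging any same-treatment implants sharing a mouse.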